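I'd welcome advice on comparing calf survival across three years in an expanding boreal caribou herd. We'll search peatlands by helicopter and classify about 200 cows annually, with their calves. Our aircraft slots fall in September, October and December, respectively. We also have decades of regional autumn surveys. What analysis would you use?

Each year you'll see only part of the herd, at a different stage of the season. Readings taken at different places on a curve differ even when the curve is unchanged. A DNA replication origin, for instance, looks stronger when assayed nearer its signal peak.

Your position on the curve is the flight date. Mothers may become findable later than other cows, giving you a spurious upward trend.

Observed calf:cow ratios can rise all autumn despite deaths, so later flights aren't safely pessimistic. Your three surveys can't separate date from year, so estimate the date slope from regional growth-period surveys, including year and a random herd intercept. Adjust your ratios to one October day, repeat with both confidence limits, and include sampling error before claiming any trend.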